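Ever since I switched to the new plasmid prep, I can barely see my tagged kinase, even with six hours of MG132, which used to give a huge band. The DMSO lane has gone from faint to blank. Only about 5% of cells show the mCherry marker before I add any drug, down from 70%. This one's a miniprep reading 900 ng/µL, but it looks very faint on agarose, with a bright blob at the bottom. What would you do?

I'd make a fresh prep, because this one almost certainly contains far less plasmid than the reading suggests. The bright blob is probably RNA, which absorbs at 260 nm and inflates the concentration. You're therefore transfecting very little DNA, which explains the drop to 5% mCherry and leaves MG132 almost no kinase to rescue.

The usual cause is RNase A that is missing from the resuspension buffer or has gone off. Use fresh buffer with RNase A at 100 µg/mL, store it at 4 °C, and don't overload the column. Ideally, grow a fresh colony in about 50 mL of selective LB and do an endotoxin-free midiprep, since endotoxin in minipreps can also reduce transfection in sensitive cells.

To confirm it today, measure the prep with a dsDNA dye assay such as Qubit, or run a linearized aliquot against a mass ladder. The blob should disappear after 15 to 30 minutes with RNase A at 37 °C. Don't rely on A260/280, although a ratio of 2.0 or more would fit RNA. Run a diagnostic digest too, in case you picked a wrong or rearranged clone.

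If you can't wait for a new prep, treat this one with RNase A, clean it up on a column suitable for your plasmid's size, and measure it again. The cleanup matters because digested RNA still absorbs, and you may only recover enough DNA for a few wells.

Next time, transfect the new prep alongside any remaining old prep or another trusted fluorescent plasmid, and check the cells at 24 hours before adding MG132. If only the new prep fails despite a verified concentration, sequence the whole plasmid and retransform from the original stock. If both fail, try fresh transfection reagent and a low-passage, mycoplasma-free batch of cells. Once you're back near 70%, your usual six-hour treatment should work again.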